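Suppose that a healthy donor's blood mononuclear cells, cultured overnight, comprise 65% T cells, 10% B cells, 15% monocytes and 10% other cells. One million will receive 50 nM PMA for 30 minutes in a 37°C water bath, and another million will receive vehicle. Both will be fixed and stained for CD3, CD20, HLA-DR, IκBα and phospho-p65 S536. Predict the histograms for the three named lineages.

Begin by asking where the measurement sits in the response. It is taken within minutes, whereas the familiar rule for this stimulus describes an outcome that takes hours. A late outcome accumulates the requirements of every branch that feeds it, so applying its rule to one early branch tends to predict too little activity.

Here the rule is that T cells need both PMA and ionomycin to make cytokines fully. The early branch is NF-κB, for which protein kinase C, stimulated by PMA, probably provides enough drive to IκB kinase. A student following the cytokine rule would draw a large IκBα-high T cell peak that does not appear.

The actual pattern has to be learned, since the argument cannot tell us which lineages respond. With PMA alone, essentially all T cells move left in IκBα and right in phospho-p65. B cells do the same, so these two lineages supply responders amounting to about 75% of this sample. Monocytes show no robust shift. The pattern rests on only a few donors, and shift sizes should be established in a pilot.

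Draw one displaced peak per marker for each lymphocyte gate, allowing some overlap with its own vehicle peak, and roughly superimposed peaks for monocytes. To show that the monocytes can respond, add a third tube with 100 ng/mL ultrapure LPS.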